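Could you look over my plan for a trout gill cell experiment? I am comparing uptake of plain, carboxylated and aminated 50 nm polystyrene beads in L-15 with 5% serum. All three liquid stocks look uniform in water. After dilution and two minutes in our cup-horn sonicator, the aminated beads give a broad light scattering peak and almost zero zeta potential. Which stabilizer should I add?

Before adding anything, measure a dilution that has never been sonicated. Sonication can itself clump aminated beads in serum-containing medium, even at settings that suit the other two surfaces. Vortexed beads can stay mostly single at first despite their low zeta potential.

Dilute each stock into your complete L-15 and divide it in two. Vortex one half, sonicate the other, and size both immediately alongside bead-free medium. If only the sonicated half broadens, drop that step. If both look poor, examine the medium, bead concentration and stock.

For each surface, use the gentlest treatment that repeatedly gives one main peak near the bead size and a polydispersity index around 0.2 or less. The treatments may differ. Your gill cells need comparable dispersions, because clumping changes delivered dose and can pass for a surface effect. Confirm mostly single beads by electron microscopy.

Prepare the aminated suspension just before dosing and size it again when exposure ends, since it may cluster over hours. Evidence for this behavior is narrow, so let your own paired samples decide for L-15.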